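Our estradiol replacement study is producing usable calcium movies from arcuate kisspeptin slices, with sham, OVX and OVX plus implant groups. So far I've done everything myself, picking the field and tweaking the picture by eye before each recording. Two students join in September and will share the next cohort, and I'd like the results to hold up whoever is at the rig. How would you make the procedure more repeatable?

Replace adjusting by eye with a written rule, because tweaking can bias the comparison. With GCaMP, OVX slices may be severalfold brighter at rest, so settings that suit shams can clip their responses. Fix exposure, gain, binning and frame rate in one preset, then pilot light power in all three groups, leaving headroom for the brightest KCl responses. If no single power suits all, adjust it to put each slice's baseline 90th percentile near 25% of the camera's range. Log the power and check it weekly with a fluorescent slide. Compare amplitudes cautiously, since brighter resting cells give smaller ΔF/F for the same rise.

Choose fields by anatomy under transmitted light, at a set arcuate level and depth. Put temperature, flow, recovery time, time of day and days since surgery on a checklist, with a closing KCl test and predefined exclusions.

Code the animals, give each student equal shares of all three groups, and use one analysis script. Have someone else record uterine weights to confirm treatment.

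Before the cohort, have both students record slices from the same practice mice, and check whether your earlier settings differed by group.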